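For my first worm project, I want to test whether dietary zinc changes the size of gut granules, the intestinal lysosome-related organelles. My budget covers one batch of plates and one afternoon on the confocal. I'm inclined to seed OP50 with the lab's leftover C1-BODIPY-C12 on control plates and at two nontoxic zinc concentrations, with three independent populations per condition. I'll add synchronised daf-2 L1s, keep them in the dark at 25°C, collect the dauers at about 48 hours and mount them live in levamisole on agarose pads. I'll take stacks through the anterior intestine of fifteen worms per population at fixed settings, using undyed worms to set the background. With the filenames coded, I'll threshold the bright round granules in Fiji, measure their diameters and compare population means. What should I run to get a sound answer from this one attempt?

My weakest assumption is that a bright round object is a gut granule. C1-BODIPY-C12 is a fatty acid analogue, and although it reaches gut granules, it also enters lipid droplets. Dauers, especially daf-2 dauers, pack their intestines with fat, so there is a serious risk that most of what I threshold would be droplets. Undyed worms only set the background and cannot tell me which organelle holds the dye. I could get a tidy, reproducible zinc effect that really describes fat storage.

The stage is a problem too. Dauers seal their mouths and stop feeding, so I would be looking at a remodelled intestine some time after its last dietary zinc. Nothing in my question requires dauers, and feeding larvae would test it more directly.

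The rest worries me less. Both zinc doses are nontoxic, levamisole should hold feeding larvae still enough, and live mounting avoids fixation damage. Coded files limit my bias, and comparing population means avoids treating every granule as a replicate. Three populations will only reveal a fairly large effect, but 135 worms already fill an afternoon.

Gut granules have their own blue autofluorescence, which lipid droplets lack, so I can identify them without buying anything. I am fairly confident of that distinction, though less sure that the signal fills the whole organelle. High zinc can produce bilobed granules with unevenly distributed contents, so my result will strictly describe the size of the autofluorescent compartment.

I will leave out the BODIPY and image granule autofluorescence using the 405 nm laser at fixed settings. I will also replace the dauers with feeding wild-type worms, grown from synchronised L1s at 20°C and imaged as L4s at roughly 40 to 48 hours. The zinc doses, replication, coding and comparison of population means stay as planned.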